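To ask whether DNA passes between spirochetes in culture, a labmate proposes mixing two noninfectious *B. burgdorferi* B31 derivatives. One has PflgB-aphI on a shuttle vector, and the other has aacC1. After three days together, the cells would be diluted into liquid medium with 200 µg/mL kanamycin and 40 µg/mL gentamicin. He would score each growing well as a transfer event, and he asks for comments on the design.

The design requires each parent to fail in the double selection. However, B31 carrying PflgB-aphI on a shuttle vector can grow in liquid at 40 µg/mL gentamicin. Stopping it takes about 80, roughly four times what strains with unrelated markers need. He could fill a plate with apparent transfer events without any DNA having moved.

If the cassette is responsible, as seems likely, rebuilding the strain with the same vector would bring the tolerance back. He should measure the parent he has, as follows.

1. Test the kanamycin-resistant parent, its unmarked ancestor and the aacC1 partner at 10, 20, 40, 80, 160 and 320 µg/mL gentamicin.
2. In duplicate wells, combine 100 µL of drug at twice the final concentration with 100 µL of culture. A culture of 20,000 cells/mL serves for a basic assay, but he should match the density, medium and duration of his selection.
3. Incubate at 34°C in 5% CO2 for at least four days. Search at least five dark-field views per well, treating one motile spirochete as growth. Several days later, check whether the red medium has turned toward yellow.
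4. Take the lowest dose without growth as the minimum inhibitory concentration (MIC).

If the kanamycin-resistant parent grows at 40, his first attempt should use at least 80 µg/mL and never less than its MIC. Should he want a margin, twice the MIC is worth trying, and B31 with aacC1 grows even at 640. Kanamycin stays at 200 µg/mL. If background persists, he can try a streptomycin-marked partner and select at 100 µg/mL streptomycin.

Each parent should also go through the whole procedure alone, which is this experiment's no-DNA control. He should postpone the mixing until he has a dose that stops the kanamycin-resistant parent, and then score only clones in which PCR finds both markers.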